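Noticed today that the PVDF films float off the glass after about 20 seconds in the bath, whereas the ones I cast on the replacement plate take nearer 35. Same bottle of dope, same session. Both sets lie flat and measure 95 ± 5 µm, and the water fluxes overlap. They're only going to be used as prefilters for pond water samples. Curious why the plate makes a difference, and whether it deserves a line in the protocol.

Most likely the replacement plate has a slightly different surface. Release depends on water creeping between film and glass as the PVDF shrinks, so small differences in roughness, wear or cleaning residue can easily add 15 seconds.

Nothing is wrong. The top skin forms well before the film lifts, and with matching thickness, flatness and flux, both sets should serve equally well as pond water prefilters.

One line is enough: "Films usually release in about 20 to 35 seconds, depending on the plate; let them float off unaided."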